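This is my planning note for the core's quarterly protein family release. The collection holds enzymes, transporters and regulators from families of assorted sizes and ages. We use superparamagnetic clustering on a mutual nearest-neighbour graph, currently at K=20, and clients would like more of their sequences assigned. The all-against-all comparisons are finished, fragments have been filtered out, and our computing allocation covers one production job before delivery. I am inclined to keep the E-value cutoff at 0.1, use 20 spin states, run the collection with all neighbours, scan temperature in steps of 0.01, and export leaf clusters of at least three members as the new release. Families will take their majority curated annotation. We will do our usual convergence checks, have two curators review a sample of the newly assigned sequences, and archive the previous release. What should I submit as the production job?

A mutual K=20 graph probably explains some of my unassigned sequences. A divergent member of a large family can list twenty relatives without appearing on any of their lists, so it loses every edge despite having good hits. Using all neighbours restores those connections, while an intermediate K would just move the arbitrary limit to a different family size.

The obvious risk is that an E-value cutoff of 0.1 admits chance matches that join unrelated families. Which sequences would those links touch? Lifting the limit changes the whole graph, so members of established families gain edges too, through chance hits and shared domains. Heating may break many of them, but I cannot assume that every existing boundary will survive. Our curators sample only new assignments, so they could approve the release while previously correct sequences had moved or dropped out. If most of the collection is already assigned, even a small rate of damage there could outweigh the gain.

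I do not know that rate, and I have no second job, but adding sequences does not require reopening old assignments. I will freeze the K=20 families and represent each by its most central member. The single job will cluster those representatives with the unassigned sequences at K=20, then 64, then all neighbours, freezing new leaves after each stage. Existing members keep their labels, which admittedly preserves any old mistakes. The other settings stay, and the curators will sample additions by stage so we can omit unreliable ones.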